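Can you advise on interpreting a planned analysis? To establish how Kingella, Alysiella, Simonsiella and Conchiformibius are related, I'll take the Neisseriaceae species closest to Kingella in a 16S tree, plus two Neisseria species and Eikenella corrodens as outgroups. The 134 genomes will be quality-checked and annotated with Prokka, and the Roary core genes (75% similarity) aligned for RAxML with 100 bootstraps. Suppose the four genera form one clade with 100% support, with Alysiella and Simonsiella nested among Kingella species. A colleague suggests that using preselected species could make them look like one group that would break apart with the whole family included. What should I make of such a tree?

I would read it as strong evidence that the four genera form a closely related group among the species sampled, and that Kingella, as currently named, is paraphyletic with respect to Alysiella and Simonsiella.

For preselection to overturn that, the missing species would have to rearrange the branches you already have. That is mainly a risk when sampling is sparse and long branches attract each other. You are sampling the nearest known relatives densely, and although 16S resolves branching order poorly, it is only choosing the neighbourhood. The topology comes from a much larger core-gene alignment, in which any of these genera could have grouped with Neisseria or Eikenella instead.

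An omitted species might join the clade, which bootstrap support cannot exclude, but that would add a member without undoing the nesting. Some Kingella species would still be closer to Alysiella and Simonsiella than to other Kingella. Report the clade and the paraphyly, state how you selected the taxa, and read the position of Conchiformibius from its supported branch.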